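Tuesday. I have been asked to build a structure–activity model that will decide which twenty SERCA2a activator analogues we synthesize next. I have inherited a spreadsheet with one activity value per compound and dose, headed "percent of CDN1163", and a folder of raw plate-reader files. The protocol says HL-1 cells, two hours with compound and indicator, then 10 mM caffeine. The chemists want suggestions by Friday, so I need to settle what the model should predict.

The model will learn whatever that column rewards, and I doubt its denominator. CDN1163 lifts the caffeine peak, but with increasing dose it also drags a half-decay of a few seconds out to most of a minute. Pump activation alone shouldn't do that while RyR2 is held open. It might be slowing the Na⁺/Ca²⁺ exchanger, though these files can't establish that.

If the column uses area, I could steer synthesis toward compounds that impair clearance. If it uses peaks, the reference and any similarly slow analogues may still read high.

So I'll rebuild two values for each well. Activity will be 100 × (peak − baseline) divided by the plate's mean vehicle rise. Half-decay will be the seconds from peak to half that rise, stored as a lower bound for unfinished traces. The evidence for slowing is limited, so I'll inspect our own CDN1163 wells first.

Doses beyond about twice vehicle half-decay stay out of the activity training set, and I'll compare that untested threshold with replicate noise. I'll model maximal amplitude from what remains, adding EC₅₀ only where curves level off. Before we commit to a scaffold, I want microsomal ATPase confirmation.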